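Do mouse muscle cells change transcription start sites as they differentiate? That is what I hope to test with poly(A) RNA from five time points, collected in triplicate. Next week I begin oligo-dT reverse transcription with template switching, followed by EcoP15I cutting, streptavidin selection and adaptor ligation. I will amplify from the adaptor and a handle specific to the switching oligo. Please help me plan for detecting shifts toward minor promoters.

Minor promoters are easily missed when reads go to primer-derived byproducts, which can happen if only the switching oligo is biotinylated. Suppress them by having both that oligo and the oligo-dT synthesized with 5′ biotin-TEG. Selection for 5′ ends should hold, since the captured 3′ pieces are missing the handle your PCR needs. How much this helps has not been quantified, so check what proportion of raw pilot reads contain the primer, including its reverse complement. Afterward, cluster mapped starts and test whether each cluster's share of its gene's tags changes over time.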